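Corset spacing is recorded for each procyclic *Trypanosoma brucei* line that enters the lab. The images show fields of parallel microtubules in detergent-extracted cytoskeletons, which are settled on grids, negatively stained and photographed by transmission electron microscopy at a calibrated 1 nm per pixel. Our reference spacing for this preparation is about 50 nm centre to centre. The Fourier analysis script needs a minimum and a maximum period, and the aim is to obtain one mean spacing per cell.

Set the window directly from the reference. A predicted period becomes unreliable when a specimen has been swollen in a gel, because an individual structure can expand by a different factor from the gel around it. These cytoskeletons go straight onto grids, and the reference describes the same preparation. No expansion factor enters the calculation, so the usual procedure applies.

1. Confirm that the script has read the pixel size as 1 nm, because every reported distance scales with this value.
2. Choose patches about 500 nm across that show one set of straight, parallel microtubules. This includes about ten repeats while limiting curvature, which would smear the peak.
3. Exclude tears, folds and places crossed by the flagellum. Damage displaces microtubules, and overlying structures contribute repeats of their own.
4. Subtract each patch's mean intensity and taper its edges before computing the two-dimensional Fourier transform. This reduces the central spot and the streaks caused by sharp image borders.
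5. Enter 40 nm and 60 nm as the limits, corresponding to 25 and about 17 cycles/µm. These bracket the reference with room for ordinary variation while excluding slow changes in stain thickness.
6. Take the strongest peak perpendicular to the microtubules and calculate period = 1/frequency. That direction gives the distance between neighbouring centres, so a peak at 20 cycles/µm means 50 nm.
7. Discard patches without a distinct peak, since the script returns a maximum even when staining or focus is poor.
8. Average the patches within each cell before summarising the line, because patches from one cell are not independent samples.

Report the spacings as measured, together with the window and the preparation method. Extraction, staining and drying can affect dimensions, so compare lines only when their grids were prepared in the same way.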